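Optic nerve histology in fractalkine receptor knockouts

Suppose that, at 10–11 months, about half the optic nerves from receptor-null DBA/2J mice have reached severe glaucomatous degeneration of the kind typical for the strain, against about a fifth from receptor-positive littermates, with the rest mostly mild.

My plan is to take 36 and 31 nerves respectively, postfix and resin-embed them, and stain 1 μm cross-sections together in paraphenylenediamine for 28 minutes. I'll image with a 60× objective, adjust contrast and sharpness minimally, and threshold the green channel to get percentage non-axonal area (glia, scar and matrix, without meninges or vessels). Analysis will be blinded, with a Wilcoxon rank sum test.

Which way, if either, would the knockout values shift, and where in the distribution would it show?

Let's start with the counts: we expect about 18 severe nerves among 36 knockouts, against about 6 among 31 controls. Paraphenylenediamine darkens myelin, and severe DBA/2J nerves replace much of their myelinated axon population with paler glia and scar.

Could area disagree with actual axon damage? Shrinkage and dark debris can hide some loss, and pale axon interiors can be misclassified as glia. To erase our difference, though, these would have to make severe nerves resemble mild ones. As rough estimates, we are comparing 10–25% non-axonal area in mild nerves with 40% or more in severe ones. Losing most axons and forming a scar should outweigh those errors, even if the measure misses early injury and plateaus at end stage.

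We also have substantial overlap between genotypes. If nerves within each grade look alike, a random knockout exceeds a random control about 65% of the time. That gives an expected Wilcoxon z near 2, so significance could be borderline.

We should therefore see knockout values shift upward, mainly as more nerves in the high, gliotic range. The low ends should overlap and the maxima may be similar, while the knockout median moves towards the gap between mild and severe and its upper quartile sits firmly among the severe nerves.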